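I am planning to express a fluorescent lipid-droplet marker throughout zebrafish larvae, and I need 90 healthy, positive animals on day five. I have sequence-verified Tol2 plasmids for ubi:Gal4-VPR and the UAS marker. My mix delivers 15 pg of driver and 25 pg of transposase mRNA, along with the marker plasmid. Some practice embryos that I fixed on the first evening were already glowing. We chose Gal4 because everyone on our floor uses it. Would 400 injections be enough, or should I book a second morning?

Change the driver before booking more time. With ubiquitous Gal4-VPR and transposase at those doses, expect essentially no survivors by day five, however good the early signal looks.

1. **Rebuild with QF-VPR and a QUAS marker.** Early activation is similar, but most embryos tolerate it. It lacks the middle domain largely responsible for the original QF's toxicity. Because both drivers share VPR, Gal4's DNA-binding domain is the likely culprit, and a gentler version such as KalTA4 may not help. If Gal4 is essential, test much lower doses or an inducible or tissue-specific promoter. No safe ubiquitous dose is established.

2. **Pilot 1, 3, 7.5 and 15 pg of driver.** Use about 100 embryos per condition across three clutches. The direct evidence for the ranking comes from one laboratory, so find your own threshold.

3. **Keep the 25 pg of transposase mRNA in the pilot.** Without it, even Gal4-VPR looks harmless, probably because expression is short-lived and patchy.

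4. **Add two controls.** Inject transposase alone, and a frameshifted driver with transposase. Keep the marker amount equal in the intact and frameshifted groups. If both controls stay healthy, excess deaths point to the expressed protein.

5. **Score through day five.** Count normal, deformed and dead larvae daily. Check brightness and droplet labeling, then choose the lowest dose that gives usable images.

6. **Calculate the main run.** Divide 90 by the fraction of injected embryos that end up healthy and positive. If that were 0.4, you would need 225, or about 280 with a margin. If it is near zero, redesign, since the few survivors probably express little driver.

7. **Restrict expression if you later want a line.** Even QF-VPR is toxic at high doses, and ubiquitous founders are hard to obtain. Try a heat-shock promoter with one-hour shocks at 37°C from day two, and confirm labeling in the offspring.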